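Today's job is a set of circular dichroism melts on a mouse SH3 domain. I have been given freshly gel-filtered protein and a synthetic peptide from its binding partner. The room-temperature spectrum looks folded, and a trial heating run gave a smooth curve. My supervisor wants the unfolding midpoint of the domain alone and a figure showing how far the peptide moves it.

I must melt Chelex-treated samples beside untreated ones, and treat the peptide too. Surface residues can carry stray zinc through purification even though this is no metalloprotein. Metal that stabilizes the fold raises the midpoint, Tm, whichever instrument follows the unfolding.

I will reserve half the protein, then mix the remainder, the buffer and the peptide separately for an hour with washed, pH-equilibrated resin at about 50 mg/mL. After removing the beads, I will use metal-free tubes and clean cuvettes, and remeasure pH and concentrations. Both halves get triplicate melts with and without peptide, at the same concentration and heating rate, at each reported pH.

Untreated minus treated Tm gives the treatment effect, whose size I cannot predict. A drop beyond scatter needs three checks: about 1 mM EDTA should mimic it, a second treatment should add nothing, and one equivalent of the suspected metal should raise Tm again.

The figure will show the treated baseline, labeled accordingly, with the shift calculated as Tm(treated, with peptide) − Tm(treated, alone).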